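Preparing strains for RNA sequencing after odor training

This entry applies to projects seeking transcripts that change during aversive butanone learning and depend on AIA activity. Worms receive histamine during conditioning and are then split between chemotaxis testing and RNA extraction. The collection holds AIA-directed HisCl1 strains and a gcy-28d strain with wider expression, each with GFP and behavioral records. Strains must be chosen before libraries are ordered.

Use the broad strain together with an AIA-spared derivative.

1. Confirm that histamine blocks learning in gcy-28d animals. Narrow drivers can leave learning intact, possibly through compensation, so you could end up comparing two groups that both learned.
2. Express sense and antisense HisCl1 RNA from long ins-1 in that background. Restored learning ties the defect to AIA.
3. Check the knockdown's reach by targeting GFP, because RNA can spread.
4. Sequence both strains only after rescue succeeds, since the broad strain alone also reflects other silenced neurons.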